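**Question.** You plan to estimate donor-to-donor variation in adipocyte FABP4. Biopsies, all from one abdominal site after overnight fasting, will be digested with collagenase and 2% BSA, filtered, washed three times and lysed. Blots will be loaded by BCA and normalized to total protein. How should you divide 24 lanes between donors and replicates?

**Model answer.** Depot and feeding state are the obvious concerns, but both are fixed here.

The weak point is converting an indiscriminate reading into an amount of one thing, since other contributors then enlarge the estimate. Microbiologists who infer polysaccharide from Congo red leaving solution can be misled because gentamicin also precipitates the dye.

Here residual BSA is scored as cellular protein. If it forms a fraction f of the total, the true load is the nominal load × (1 − f). FABP4 will read low, and uneven carryover would pass for donor variation. Replicate lanes would repeat the error.

Change the isolation before allocating lanes. Washing three times leaves albumin behind, so exclude it from the digestion onward. Check yield on a split biopsy, since evidence that it is preserved is limited. Confirm proportional signal over 2.5–20 µg, then run, for example, twelve BSA-free donor preparations in duplicate at 10 µg.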